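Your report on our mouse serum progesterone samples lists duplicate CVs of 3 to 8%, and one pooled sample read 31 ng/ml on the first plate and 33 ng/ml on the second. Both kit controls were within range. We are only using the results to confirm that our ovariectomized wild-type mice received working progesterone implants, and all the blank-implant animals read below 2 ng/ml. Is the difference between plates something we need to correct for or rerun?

No, you don't need to correct or rerun anything. The pooled readings of 31 and 33 ng/ml differ by about 6%, comfortably within the 10 to 15% variation usually accepted between plates. Your duplicate CVs are good, and both kit controls passed.

A difference this small cannot affect whether an implant is judged to be working when the blank-implant animals all read below 2 ng/ml. Use the values as reported, and confirm that each progesterone-implanted mouse sits clearly above that background. If one reads near the blanks, check whether its implant was lost or faulty. Otherwise, go ahead with the experiment, and keep the remaining pool frozen in single-use aliquots as a control for future plates.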